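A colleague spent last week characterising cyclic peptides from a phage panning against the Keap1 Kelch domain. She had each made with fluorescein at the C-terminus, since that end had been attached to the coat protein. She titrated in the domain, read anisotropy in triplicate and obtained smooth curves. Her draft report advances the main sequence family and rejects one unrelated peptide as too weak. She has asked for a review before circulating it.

The rejection is premature. Her triplicates establish that one fluorescein conjugate binds poorly, but they leave the peptide's own affinity unknown. Carrying a coat protein does not show that a terminus can carry a dye, which might obstruct the interface or alter the loop's shape. Such an error can reach a hundredfold or more, enough to put the best hit last. How often it happens has not been established.

She should mark the peptide as unresolved and request it both unlabelled and with N-terminal fluorescein on a short spacer. She should then repeat the titration with both conjugates at about 1 nM, allowing for depletion in the fit. Disagreement far outside her replicate scatter would implicate the label.

The deciding measurement is surface plasmon resonance on the unlabelled peptide, alongside unlabelled versions of the favoured hits. The report should rank those values. If the outlier remains weak, she can reject it with confidence, since avidity does carry poor binders through panning.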